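ClearSee is meant to make leaves transparent so that fluorescent cells deep inside can be seen. I read that briefly fixed rice leaves can clear beautifully yet lose reporter signal, possibly because the fixative penetrates poorly, and so cells get undercounted. My note from this is that a preparation can achieve its aim while spoiling something the measurement needs.

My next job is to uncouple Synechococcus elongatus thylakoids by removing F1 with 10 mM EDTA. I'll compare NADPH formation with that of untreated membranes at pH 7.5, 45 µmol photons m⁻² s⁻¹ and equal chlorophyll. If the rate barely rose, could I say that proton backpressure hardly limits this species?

Removing F1 is my equivalent of clearing, and light capture is what has to survive, though the chemistry needn't be alike. In Synechocystis, EDTA also takes off the phycobilisome antennae, shrinking a twofold gain in weak light to about 35%. My species has such antennae too, so I suspect that a small rise would hide a substantial limitation.

Longer fixation helps some leaf reporters, but my route is to replace what comes off. I'll blot for F1 and phycobiliproteins, then incubate both washed preparations with purified phycobilisomes for 20 minutes in the dark and pellet them. I'll start at 18 µg phycocyanin per 5 µg chlorophyll and increase it until the rate levels off. If antenna loss is masking the gain, stripped membranes should then pull clearly ahead, approaching reconstituted, unstripped ones given 5 µM FCCP.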